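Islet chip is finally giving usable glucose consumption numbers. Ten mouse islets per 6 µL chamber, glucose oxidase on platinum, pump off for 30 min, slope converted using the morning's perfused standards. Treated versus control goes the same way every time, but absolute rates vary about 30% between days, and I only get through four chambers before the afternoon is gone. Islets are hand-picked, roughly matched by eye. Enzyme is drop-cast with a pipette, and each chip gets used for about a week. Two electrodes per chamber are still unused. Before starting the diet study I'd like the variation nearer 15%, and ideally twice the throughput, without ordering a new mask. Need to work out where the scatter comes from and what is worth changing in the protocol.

My best bet is that the scatter comes from islet size and calibration. The consistent treatment effect suggests a scale factor that changes daily, and neither fix needs a new mask.

1. I'll normalise to islet volume first, since a 10% difference in diameter means about 30% in tissue. I can photograph each chamber, pick islets of 100 to 200 µm, and keep overnight recovery consistent. DNA content is a good alternative for irregular islets.

2. Calibration should match the measurement. Sensitivity can change when flow stops, by an amount that depends on each drop-cast film. I'll calibrate with the pump off, in assay medium at 37 °C, and repeat one standard afterwards to catch drift.

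3. Each chamber needs an islet-free stop before loading, because the sensor consumes glucose too (at least 3 pmol/min at 10 nA). Subtracting that slope also corrects for steady evaporation.

4. The enzyme's peroxide can accumulate without flow, adding current and understating uptake. Setups differ, so I'll make one spare electrode an enzyme-free BSA blank and watch a full stop. If its current stays small beside the glucose signal and islet-free stops read correctly, slopes are fine. If peroxide is substantial, I'll record for hours, fit evaporation-corrected current as glucose depletion plus separately measured peroxide clearance, and confirm by assaying chamber glucose.

5. Coating and ageing come next. I'll fix the drop volume and drying time, store chips at 4 °C, and retire them at about 20% sensitivity loss. The other spare can be a duplicate glucose sensor.

To rank these, I'll plot existing rates against chip age and calibration slope, then run islet-free stops and photographed islets on three days. If normalising removes the scatter, it was size. If duplicate sensors disagree or the blank slopes wander, it's the measurement.

For throughput, provided peroxide is minor, I'll refit existing traces using only the first 15 minutes, excluding the initial settling. If rates agree within about 10%, I can halve the stop. If they're too noisy, 15 to 20 islets would help, provided the slope stays linear. Loading and washing still take time, so reaching eight chambers probably also means preparing the next during each recording, or stopping two together if I have the channels.

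For the diet study, I'll run both groups daily in randomised order, with mouse as the replicate. If variation stays above 15%, I can compare against same-day controls.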